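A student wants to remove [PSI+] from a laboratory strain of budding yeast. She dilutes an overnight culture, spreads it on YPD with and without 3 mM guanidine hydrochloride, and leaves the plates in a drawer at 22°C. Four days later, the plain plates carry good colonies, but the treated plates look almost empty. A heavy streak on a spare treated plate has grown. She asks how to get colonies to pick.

**1. How do plates like these come about?**

Guanidine becomes much more inhibitory in the cold. At 30°C, wild type barely notices 3 mM, but near 22°C that dose can delay or prevent colony formation. Diluted cells suffer more than streaks, so her streak is falsely reassuring.

**2. What should she change?**

She should use 30°C if the strain allows it. Otherwise, she should spot dilutions of her strain and wild type on 0, 0.5, 1, 2 and 3 mM at the warmest suitable temperature, checking the plate batch with wild type at 30°C. She then takes the highest dose that reliably yields isolated colonies. The evidence is qualitative and establishes no tolerated, effective dose at 22°C, so she must verify curing by passaging single colonies and scoring prion loss on drug-free medium against untreated cells.

**3. Has she shown that her strain needs Hsp104, which guanidine inhibits?**

No, because guanidine has other effects. That claim would require deleting HSP104 and seeing the same growth defect at 22°C without drug.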